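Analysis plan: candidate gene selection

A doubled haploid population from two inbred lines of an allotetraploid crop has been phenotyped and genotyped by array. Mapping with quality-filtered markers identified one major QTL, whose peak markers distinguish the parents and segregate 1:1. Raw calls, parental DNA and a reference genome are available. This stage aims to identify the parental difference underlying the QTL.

The customary approach is to amplify candidates with subgenome-specific primers, but this assumes that both parents possess them. Where one has lost the segment, a probe may report the homoeologue as a second allele and still map correctly, while filtering removes the probes that expose the loss. That mechanism is inferred and its frequency unknown, so we will test presence directly.

1. Before primer design, we will sort all raw markers by position and seek a block failing in one parent and a consistent half of the progeny. Occasional successful markers will not overrule it. We will compare trait values between lines with and without the block.
2. We will Sanger sequence an amplicon common to both subgenomes in each parent. Mixed peaks at subgenome-diagnostic bases indicate both copies, whereas one subgenome's bases alone suggest loss.
3. Suspected losses will be checked by long-read depth relative to the chromosome average. Values near zero and two for the segment and its homoeologue indicate replacement, while zero and one indicate deletion.

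With normal neighbouring calls and both copies intact, conventional allele comparison will proceed.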